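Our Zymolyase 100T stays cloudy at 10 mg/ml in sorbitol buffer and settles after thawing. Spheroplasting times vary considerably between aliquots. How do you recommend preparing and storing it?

Cloudiness is normal. Zymolyase 100T does not fully dissolve at 10 mg/ml, so your aliquots probably contain different amounts of enzyme. Treat it as a suspension, and don't filter it or spin it clear, because you will lose activity.

Suspend it gently in 1 M sorbitol with 50 mM potassium phosphate, pH 7.5. Keep it on ice and remix before dispensing each single-use aliquot. Snap-freeze and store at -20°C for a few months, or -80°C for longer. Thaw on ice and resuspend just before pipetting. If you add only a few microlitres, a larger volume of a 1 mg/ml stock will be more reproducible. Keep the powder dry at 4°C.

To check the new batch, test three aliquots on one culture at 30°C. Every five to ten minutes, dilute a sample into 1% SDS and read the OD600. For unfixed cells, a drop of 80 to 90% is a good endpoint.

If the aliquots agree but experiments still vary, look at the cells, since walls toughen towards stationary phase. Harvest at OD600 0.5 to 0.8, keep the ratio of enzyme to cells constant, and pretreat for ten minutes with fresh 10 mM DTT in 100 mM Tris, pH 9.4. If everything still digests slowly, replace the powder.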